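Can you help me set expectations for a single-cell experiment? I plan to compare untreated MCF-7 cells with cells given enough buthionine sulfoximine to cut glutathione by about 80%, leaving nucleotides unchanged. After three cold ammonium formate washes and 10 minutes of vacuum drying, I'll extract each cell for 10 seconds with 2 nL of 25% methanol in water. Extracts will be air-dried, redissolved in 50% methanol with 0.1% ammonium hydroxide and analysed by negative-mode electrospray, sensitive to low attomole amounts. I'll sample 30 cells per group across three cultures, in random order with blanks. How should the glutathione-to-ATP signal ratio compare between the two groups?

Let's start inside one cell. With a volume of roughly 2 pL and millimolar concentrations, we have about 10 femtomoles of glutathione, about 2 after treatment, and several of ATP. Even 10% recovery leaves us well above low attomole sensitivity. Brief cold washes remove medium while intact membranes retain both compounds, and vacuum drying removes neither because they are not volatile.

Next we add the droplet. Could 25% methanol leave these polar molecules behind? It is still mostly water, drying has damaged the membranes, and full extraction gives only micromolar concentrations, far below either solubility limit. Small molecules diffuse across a cell in well under ten seconds. Some protein-bound material will stay behind, but to hide the depletion, relative recovery would have to be about five times better in treated cells. We have no reason to expect that.

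Now we ask what they could turn into. Some ATP may hydrolyse during drying and rehydration, but both groups start with the same nucleotides and get the same handling. Glutathione can oxidise to its disulfide during air-drying and especially in ammonium hydroxide. However, 2 nL dries within seconds to tens of seconds, and oxidation at micromolar levels should be modest if we spray promptly after redissolving. An equal fractional loss cancels between groups. We can watch the disulfide near m/z 611, alongside glutathione at 306 and ATP at 506. At the electrospray, the two compounds respond differently, but that factor also cancels, and these dilute extracts should respond roughly linearly.

So we should expect the glutathione-to-ATP signal ratio in treated cells to be about one fifth of the untreated value, with glutathione still detectable. Individual cells will scatter, but a fivefold shift should be clear with 30 per group. The signal ratio gives us the relative change, and a molar ratio would need standards.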